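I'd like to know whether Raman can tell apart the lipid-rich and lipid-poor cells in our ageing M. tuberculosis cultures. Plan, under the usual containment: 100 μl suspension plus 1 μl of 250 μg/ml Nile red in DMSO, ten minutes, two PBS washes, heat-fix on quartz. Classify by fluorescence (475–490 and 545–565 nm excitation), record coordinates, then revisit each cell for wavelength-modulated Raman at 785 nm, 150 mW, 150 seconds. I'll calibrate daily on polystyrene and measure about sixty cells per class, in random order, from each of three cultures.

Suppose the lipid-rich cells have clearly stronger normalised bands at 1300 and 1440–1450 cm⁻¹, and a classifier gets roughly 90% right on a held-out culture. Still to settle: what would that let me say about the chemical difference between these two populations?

I start with what produces those bands. The signals near 1300 and 1440–1450 cm⁻¹ come largely from CH₂ twisting and bending, so long hydrocarbon chains give both strongly. Protein contributes too, especially near 1450, but a joint rise is what I would expect from extra lipid.

Could I be detecting the Nile red that I used to assign the classes? It does accumulate in the lipid-rich cells. However, I am staining at only about 8 μM, and even after partitioning it should be a small minority beside the lipid chains. Excitation at 785 nm is far from its main absorption, limiting resonance enhancement, and wavelength modulation suppresses broad residual fluorescence. For dye to explain the difference, I would also expect its aromatic bands to be prominent, particularly around 1500–1650 cm⁻¹. I can check the difference spectrum for them, but dye is an unlikely source of this CH₂ pattern.

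Could preparation or normalisation create it? Heat fixation and laser exposure could alter lipid packing, but both classes receive the same treatment, and random ordering guards against drift. Normalisation largely removes differences in cell size, although it means that I am measuring lipid relative to other material. If the staining reflected only dye permeability, with no underlying chemical difference, I would expect matching CH₂ bands and a classifier near chance or reliant on dye peaks. That is not the result described.

I could therefore say that the cells classed as lipid-rich by Nile red contain proportionally more long-chain lipid, and that Raman distinguishes these fixed cells with roughly 90% accuracy in an independent culture. Stored neutral lipid, such as triacylglycerol, is the likeliest explanation. These two bands cannot separate it from wax esters or mycolic acids, or give an absolute amount per cell, so naming the lipid would require chromatography or mass spectrometry.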